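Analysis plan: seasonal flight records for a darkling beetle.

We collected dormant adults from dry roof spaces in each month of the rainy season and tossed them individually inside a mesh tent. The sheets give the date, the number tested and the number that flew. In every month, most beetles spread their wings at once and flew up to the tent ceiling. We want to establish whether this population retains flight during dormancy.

The usual first step is to tabulate the toss results by month, and that is the right analysis here.

Tossing misleads when dormant beetles that can fly do not react, so that their stillness is mistaken for lost flight. In that case, a species that avoids wetness can be placed on a wet tile surrounded by water to provoke an escape. Our beetles, however, flew readily when tossed in every month. The stimulus evidently works during their dormancy, and an observed flight demonstrates ability however it was prompted. No further assay is needed.

We will therefore report the number flying out of the number tossed for each month, plot those proportions against date, and conclude that flight persists in the population across the period sampled. Individuals that fell will be listed as showing no flight, with no inference about their muscles. Our conclusion will concern the ability to start flying, since a short ascent in a tent does not measure endurance.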